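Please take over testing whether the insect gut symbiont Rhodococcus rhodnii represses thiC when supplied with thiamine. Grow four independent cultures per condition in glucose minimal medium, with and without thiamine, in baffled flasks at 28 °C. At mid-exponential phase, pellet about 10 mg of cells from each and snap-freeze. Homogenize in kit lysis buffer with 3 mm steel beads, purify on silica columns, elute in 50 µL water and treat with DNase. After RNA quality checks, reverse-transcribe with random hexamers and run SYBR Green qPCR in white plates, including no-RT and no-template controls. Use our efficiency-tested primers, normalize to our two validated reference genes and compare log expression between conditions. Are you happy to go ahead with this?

The thiC transcript can only be counted if it survives harvest and leaves the cell. Bacterial messages turn over within minutes, but prompt pelleting and snap-freezing should limit decay similarly in both conditions. Thiamine carried over in the inoculum could blunt the contrast, although growth to mid-exponential phase in minimal medium should dilute it substantially.

Release is more doubtful. Rhodococcus has a tough envelope of peptidoglycan, arabinogalactan and mycolic acids that resists ordinary kit lysis buffer. Steel beads of 3 mm break up tissue well, but provide too few effective contacts to rupture cells roughly a micrometre across. Most RNA would probably remain inside intact cells and be discarded with the debris. From only 10 mg of pellet, the eluate could be too dilute to use and could overrepresent damaged cells. Quality checks would reveal a poor yield only after the samples had been consumed, and reference genes cannot rescue transcripts that were never extracted.

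The later steps are better protected. DNase and no-RT controls address genomic DNA, random hexamers suit bacterial messages, and the primers and references are validated. Bacterial thiC is often controlled by a thiamine pyrophosphate riboswitch, which may act on translation, so unchanged RNA would not exclude repression. That limits a negative result, but untranslated messages are often degraded faster, and transcript abundance remains a sensible first measurement.

Poor lysis is the one risk likely enough to justify a change. Replace the steel beads with roughly 0.1 mm zirconia-silica beads, beating vigorously in lysis buffer in short bursts with cooling between them, and confirm yield and integrity on a spare pellet before processing the experimental samples. With that working, the rest can proceed with reasonable confidence.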